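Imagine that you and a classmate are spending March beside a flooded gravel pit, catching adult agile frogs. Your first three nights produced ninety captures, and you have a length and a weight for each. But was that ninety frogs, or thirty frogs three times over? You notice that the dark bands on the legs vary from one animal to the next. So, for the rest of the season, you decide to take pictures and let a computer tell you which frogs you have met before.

Your instinct will be to dry the frog and let it sit in the shade. But sitting tucks those bands away, and every bump still casts a little shadow that the computer can mistake for pigment. So put the frog briefly under clean, shallow water, and most of the shadow and shine disappears. Don't let it swim, or you'll get a different posture each time. Your classmate takes its ankles and gently draws the legs back, leaving them slightly bent, while you shoot straight down through still water. Use that same pose for every frog.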